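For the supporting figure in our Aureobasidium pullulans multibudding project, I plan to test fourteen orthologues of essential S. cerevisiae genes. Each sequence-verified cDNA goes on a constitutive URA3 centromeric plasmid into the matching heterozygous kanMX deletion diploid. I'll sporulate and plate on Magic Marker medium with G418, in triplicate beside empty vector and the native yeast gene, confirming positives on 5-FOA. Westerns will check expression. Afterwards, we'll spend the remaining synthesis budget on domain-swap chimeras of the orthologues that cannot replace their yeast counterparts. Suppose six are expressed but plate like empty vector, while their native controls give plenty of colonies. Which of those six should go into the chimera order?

A colony on Magic Marker medium with G418 requires a deletion-bearing spore to form, survive, germinate and then divide repeatedly. A plate resembling empty vector shows that one of these steps failed, whereas the chimeras are meant for proteins that cannot do the yeast protein's essential job in growing cells.

Poor sporulation, faulty selection and plasmid loss during meiosis are unlikely explanations, since the native controls face the same hazards and give plenty of colonies. Sequencing excludes cloning errors, and the Westerns exclude a simple lack of protein in the cells sampled.

Germination remains. A spore must restart growth from dormancy, and an orthologue with reduced activity, or one that survives poorly in spores, could fail there yet sustain a cell that is already dividing. The native control cannot exclude this, because it shows only that the yeast protein gets through that transition. Triplicates would reproduce the same failure, and the 5-FOA confirmation applies only to positives. Labs report mixed results on whether this plating misses real rescue, and how many of the six behave this way is unknown, but each would spend synthesis money on mapping a vegetative incompatibility that does not exist.

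A plasmid shuffle separates the two cases without new synthesis. The native-control colonies already provide haploid deletion strains kept alive by a URA3 plasmid. Each can receive its orthologue on a second centromeric plasmid with an unused marker, such as nourseothricin resistance, alongside empty and native-gene versions. Growth on 5-FOA then tests replacement without passage through a spore.

None of the six should therefore be ordered on the plating result alone. All six should be shuffled first, and the order should contain only those that still fail while their native controls grow.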